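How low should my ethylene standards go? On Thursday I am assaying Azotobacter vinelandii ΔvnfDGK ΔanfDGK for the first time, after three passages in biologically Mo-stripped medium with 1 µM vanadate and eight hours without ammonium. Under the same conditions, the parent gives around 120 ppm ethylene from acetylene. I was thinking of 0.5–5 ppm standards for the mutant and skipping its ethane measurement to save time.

Bracket 120 ppm for the mutant too, and keep the ethane measurement. It can match its parent, including about 0.6% ethane, or roughly 0.7 ppm in your vials. Despite Mo starvation, it accumulates NifDK, which plausibly uses the vanadium cofactor that the cells can still make. Finding ethane therefore would not prove that Vnf or Anf proteins are present.

Inject about 500 µL for ethane on Porapak N at 60°C, check that 0.35 ppm is detectable, and use cell-free blanks. Evidence here is limited, so finalize your range with a pilot vial.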